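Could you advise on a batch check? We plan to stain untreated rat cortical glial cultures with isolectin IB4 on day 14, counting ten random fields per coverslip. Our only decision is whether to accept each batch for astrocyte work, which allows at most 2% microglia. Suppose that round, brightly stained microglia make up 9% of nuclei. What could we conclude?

You are using one stain for a population that takes several forms. Any form that the stain shows poorly drops out, so the total reads low. In mixed rat cultures, IB4 can leave ramified microglia lost against the astrocyte layer, and that may well happen in yours. But missed cells could only raise your figure, which is already well over the limit.

You could therefore conclude that the batch fails. An actual total would need Iba1 or CD11b, since IB4 is dependable here only for round, activated cells, but this decision needs no total. Stain as planned, record "at least 9% microglia", and reject the batch.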